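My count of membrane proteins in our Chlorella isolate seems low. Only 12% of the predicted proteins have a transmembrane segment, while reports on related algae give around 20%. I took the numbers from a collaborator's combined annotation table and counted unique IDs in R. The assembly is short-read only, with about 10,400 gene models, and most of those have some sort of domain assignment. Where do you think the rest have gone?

My first bet is that they were lost in the table or the counting, although fragmented gene models could contribute. You have about 1,250 and would expect about 2,100. The quickest way to separate these is to run the original protein FASTA through TMHMM or DeepTMHMM yourself, alongside a published Chlorella proteome, and count proteins with at least one helix, using one isoform per gene.

If yours rises to around 20%, use that result and ask how the table was merged. Keeping only the best hit per protein or dropping proteins without domains would lose membrane calls, while a failed batch would leave long runs of IDs without any. In R, check that numerator and denominator both count genes, and that your filter catches both TMhelix and TRANSMEMBRANE labels. Read the file with quote = "" and comment.char = "", since apostrophes in annotations can make read.table swallow rows.

If both proteomes come out low, the published figures probably reflect a different method, such as counting signal peptides as helices.

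If only yours stays low, run BUSCO in protein mode with the Chlorophyta set and compare protein lengths. Your gene count is normal for Chlorella, but truncated models can keep a domain and lose their helices. If genome-mode BUSCO is much better, reannotate with BRAKER, ideally with RNA-seq.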